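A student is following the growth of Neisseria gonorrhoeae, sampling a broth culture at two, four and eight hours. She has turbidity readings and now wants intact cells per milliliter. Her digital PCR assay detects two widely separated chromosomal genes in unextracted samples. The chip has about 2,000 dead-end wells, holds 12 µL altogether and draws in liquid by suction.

**1. At what point should her bacteria meet the PCR reagents, and why?**

They should meet only inside the wells. Gonococci can lyse in master mix. In a tube, the released DNA disperses, turning would-be double positives into singles. Pipetting the bacteria last and rushing merely reduces the time available for damage. Within a well, lysis leaves both genes together.

**2. How should she fill the chip?**

She first loads 2.5 µL of fresh Graver-Wade medium containing roughly 250 colony-forming units. She follows with 8 µL of cell-free PCR mix containing 5 µL of 2x master mix, and immediately afterward with oil. Cycling begins with 10 minutes at 95°C.

**3. How does she obtain and check the count?**

Cells per well equals ln[q0/(qA × qB)], where qA and qB are the fractions negative for each gene and q0 is the fraction negative for both. She multiplies by well number and dilution factor, then divides by the suspension volume in those wells. Plate counts check accuracy, while a premixed chip tests the still uncertain advantage over quick premixing.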